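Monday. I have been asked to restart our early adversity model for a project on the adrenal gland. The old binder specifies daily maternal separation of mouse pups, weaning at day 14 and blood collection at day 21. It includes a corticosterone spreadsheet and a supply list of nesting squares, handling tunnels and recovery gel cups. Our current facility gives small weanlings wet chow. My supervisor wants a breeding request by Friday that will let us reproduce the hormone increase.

My first thought was to take the spreadsheet's effect and trim it a little. But those pups may have lived on gel for a week. Gel low in protein and fat and lacking vitamins can restrict growth and raise corticosterone, whereas wet chow can leave both near normal. Part of the old effect could be malnutrition, and I might have no rise left to trim.

I need the gel's composition sheet, since some gels are complete. I also need the amount, the feeding window and whether chow was available, because that weakens the effect.

Friday's request will be for a pilot with several litters each of normally reared controls, separated pups on gel and separated pups on chow. The diet evidence comes from one strain at one age, so I want our own numbers. I will agree on growth endpoints with the veterinarian and log rescue chow as a treatment change.

Then I need about 16 × (SD of litter means/difference)² litters per group, using the chosen diet's values, for 80% power at two-sided 0.05. If we require elevated corticosterone and choose gel, I will call it combined separation and nutritional stress.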